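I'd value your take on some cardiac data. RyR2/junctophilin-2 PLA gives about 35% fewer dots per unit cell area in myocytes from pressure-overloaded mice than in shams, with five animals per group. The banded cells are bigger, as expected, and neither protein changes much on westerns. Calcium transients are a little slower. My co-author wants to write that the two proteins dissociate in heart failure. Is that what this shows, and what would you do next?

Not yet. It shows a lower density of sites where the proteins are close together. My best bet is T-tubule remodelling with loss of dyads, which fits the slower transients and unchanged westerns without requiring dissociation within surviving junctions. Growth could also contribute, since the same dot count over 54% more area gives your 35% drop.

I'd proceed in this order:

1. Reanalyse the existing images for dots per cell, area and, if you have stacks, dots per volume. Preserved totals would suggest that junction formation hasn't kept up with growth. Use animal means or a nested model, with five animals per group.
2. Compare the cell interior with the periphery, as mainly interior loss points to T-tubules.
3. Label T-tubules with wheat germ agglutinin alongside the PLA, and stain for each protein in parallel to check distribution and antibody access. Unchanged dots per tubule length favours structural loss, whereas fewer dots along intact tubules supports local separation.
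4. If that deficit remains, use STED or dSTORM to measure junctophilin-2 per RyR2 cluster, supported by co-IP.

For now, write, "RyR2/junctophilin-2 PLA signal density was reduced in pressure-overloaded myocytes without a detectable change in either protein's abundance." Reserve "heart failure" for animals with evidence such as reduced ejection fraction or lung congestion.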